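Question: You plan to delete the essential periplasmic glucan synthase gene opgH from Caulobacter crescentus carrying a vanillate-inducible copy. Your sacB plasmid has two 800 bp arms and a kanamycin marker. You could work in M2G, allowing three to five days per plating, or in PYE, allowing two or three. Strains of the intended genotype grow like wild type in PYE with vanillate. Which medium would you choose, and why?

Model answer: The obvious fear is that the inducible copy will supply too little enzyme for growth, but the health of the intended genotype rules that out.

That information, however, describes established cells, whereas the task is to bring new ones through transformation and selection. When the altered gene protects against some property of the medium, cells may cope during steady growth and still succumb under those added demands.

Periplasmic glucans protect the envelope at low osmolarity, which is the condition that PYE provides. This is probably why construction can fail there, although the media also differ in nutrients and growth rate. Equal arms predict about 50% deletants, yet the yield in PYE may be near zero. The faster plates could thus cost weeks of screening and cast doubt on a good plasmid.

I would choose M2G, which permits construction of OpgH depletion strains. Since the sensitive step is unknown, I would use it with 0.5 mM vanillate at 30°C for recovery, integrant selection, outgrowth, sucrose counterselection and patching. The inducer is indispensable, because depletion is lethal in M2G too.

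I would then test about 24 sucrose-resistant, kanamycin-sensitive colonies with primers outside the arms. No hits among 24 independent colonies would imply a frequency below about 12%, and would send me back to the medium and complementation before any further screening. Once confirmed as inducer dependent, the strain can be grown in either medium with vanillate, but it should return to M2G whenever another construct is introduced.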